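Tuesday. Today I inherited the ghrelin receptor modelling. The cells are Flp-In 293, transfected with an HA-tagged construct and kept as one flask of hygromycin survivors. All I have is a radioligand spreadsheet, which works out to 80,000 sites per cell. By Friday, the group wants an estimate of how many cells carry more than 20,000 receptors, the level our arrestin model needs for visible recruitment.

I should run wide, mixed populations next to the tight one before quoting anything. Clustering everyone around 80,000 would put nearly all above threshold, but Flp-In plus hygromycin doesn't earn that assumption. This receptor might leave some cells blank and others loaded.

I'll try 0%, 25% and 50% blanks, with expressers averaging 80,000, about 107,000 and 160,000 respectively. Each gets lognormal coefficients of variation from 35% to 150%, purely as what-ifs. Half blank would already cap my answer at 50%, so I'm booking anti-HA flow cytometry, with parental controls, to learn the actual shape.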